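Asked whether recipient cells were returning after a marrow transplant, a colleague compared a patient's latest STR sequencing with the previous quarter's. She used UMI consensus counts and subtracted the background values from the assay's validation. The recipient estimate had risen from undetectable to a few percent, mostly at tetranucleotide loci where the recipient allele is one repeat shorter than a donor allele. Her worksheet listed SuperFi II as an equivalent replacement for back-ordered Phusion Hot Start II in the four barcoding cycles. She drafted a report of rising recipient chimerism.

The report is not yet supported, because the apparent recipient alleles sit where donor stutter falls, and the subtracted background belongs to another enzyme. Despite sharing proofreading and a DNA-binding domain with Phusion, SuperFi II can roughly double stutter. Subtracting the old value could leave a percent or two of artifact that looks like recipient DNA.

Four cycles are enough to do this. The barcoding polymerase can outweigh the adapter polymerase even in uncollapsed reads, and consensus keeps the proportional difference because a slip at the outset can become a family's majority sequence.

She should establish the background before interpreting the trend.

1. Prepare both time points again with Phusion. A 10 µL barcoding mix takes 1 ng DNA, 0.1 U enzyme, the matching buffer, 0.5 M L-carnitine, 2.5 mM MgCl₂, 0.2 mM dNTPs and 40–100 nM per primer. Give it four cycles with six-minute annealing around 59 °C, using replicates to sample enough molecules.
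2. Alongside them, barcode pure donor DNA with Phusion and with the SuperFi II lot she used. Keep the validated adapter enzyme throughout.
3. Verify that an adequate fraction of reads is assigned to STRs in these dilute reactions.
4. For each donor locus, divide the n−1, n+1 and other error counts individually by total assigned reads, before and after consensus. Admit only families with at least three reads.
5. Review donor families with an incorrect consensus. Finding no true sequence in them suggests barcoding errors, which would pass for recipient molecules in the patient.
6. Rebuild thresholds for each enzyme and lot, then recalculate chimerism against the matching background. Cross-check any recipient alleles that lie away from stutter positions.

She should not simply double the old correction. That factor is thinly established and may depend on lot, cycling and repeat length. Only signal above the measured background supports a rise.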